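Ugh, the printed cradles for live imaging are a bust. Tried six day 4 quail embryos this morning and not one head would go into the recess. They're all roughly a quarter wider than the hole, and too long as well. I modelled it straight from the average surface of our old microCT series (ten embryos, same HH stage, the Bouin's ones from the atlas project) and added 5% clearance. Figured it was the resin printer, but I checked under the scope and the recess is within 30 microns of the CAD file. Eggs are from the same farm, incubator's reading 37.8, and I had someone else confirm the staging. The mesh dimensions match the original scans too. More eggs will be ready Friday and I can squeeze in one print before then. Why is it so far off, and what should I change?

Your cradle is almost certainly an accurate copy of shrunken heads. Bouin's can shrink young embryonic heads by about a quarter in linear size, and any ethanol storage or contrast staining can add to that. Your checks show that the print matches the scans, but those scans were of fixed tissue. Heads 25% wider than a recess with 5% clearance are about 1.31 times the mesh width, implying roughly 24% linear shrinkage, which is believable for that preparation. To undo it, divide by the fraction retained, here 0.76, since adding 24% back would leave the recess too small. Shrinkage varies with lab, species and stage, so check that factor against your live quail.

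I'd use your one print for a range of sizes:

- Size it from live heads if you can. If you have this morning's embryos unfixed, or photographs with a scale, measure width, length and, where possible, depth. Scale each axis separately, because shrinkage is uneven and the brain vesicles tend to collapse.
- Otherwise, centre the range on 1.4 times the original mesh, which gives your estimated live width plus about 7% clearance. Print 1.3, 1.4, 1.5 and 1.6 times on the same plate, with a few labelled copies of each. Apply those factors to the mesh before your 5% was added.
- Smooth the recess, remove undercuts and flare the opening. An averaged, fixed surface won't match any one live head even after rescaling, so leave extra room at the midbrain and an open channel for the trunk and vessels.
- Add a plain, oversized trough as a fallback. You can line it with 1 to 2% agarose in saline and cut a well to fit on the day.

Wash and fully post-cure the print, then soak it in several changes of water or PBS for whatever time remains, since fresh resin can leach compounds toxic to embryos.

On Friday, start with the largest cradle and work down to the smallest that the head settles into without pushing, checking that the heartbeat and circulation stay normal. Heads grow quickly at day 4, so go up a size for sessions lasting several hours. Photograph each from above and from the side with a scale, and you'll have live dimensions for the final design.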